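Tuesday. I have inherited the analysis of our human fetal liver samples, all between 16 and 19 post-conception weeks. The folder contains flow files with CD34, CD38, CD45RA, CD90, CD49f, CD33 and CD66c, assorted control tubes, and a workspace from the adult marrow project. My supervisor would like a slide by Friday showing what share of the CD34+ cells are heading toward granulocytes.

My first thought was to report the CD66c-positive share. But that borrows its meaning from marrow. At this stage in liver, CD66c spreads widely across CD34+ cells, as CD33 does, and I could end up calling most of the compartment committed, stem cells included.

So I mustn't slide the gate upward until only a familiar little tail remains. I'll look for Fc-blocked fetal fluorescence-minus-one controls and take the boundary from those. If they are missing, I need a fresh stain.

The decisive plot is CD66c within CD34+CD38−CD45RA− cells that also carry CD90 and CD49f. I'll make it for each liver, repeat it for CD33, and work out what proportion of these primitive cells falls above the boundary. If the signal is a continuous smear, I'll give median intensity too. I should also check that the old workspace hasn't already excluded CD33-positive events.

The evidence is too thin to tell me what percentage to expect. My slide will say "CD66c expression," and I'll explain that measuring commitment requires sorted fractions and functional assays.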